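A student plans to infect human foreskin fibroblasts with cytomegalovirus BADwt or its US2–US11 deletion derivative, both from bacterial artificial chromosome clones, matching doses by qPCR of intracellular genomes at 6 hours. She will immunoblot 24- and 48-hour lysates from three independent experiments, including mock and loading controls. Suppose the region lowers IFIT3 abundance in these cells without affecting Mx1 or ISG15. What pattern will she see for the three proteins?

The comparison first requires that the parent actually carries the region. Some cytomegalovirus BAC clones lost part of US2–US11 to make room for the vector, which could erase the contrast. BADwt, however, comes from a full-length AD169 clone with a self-excising vector and retains these genes.

Unequal input is another possibility, because incoming particles induce all three proteins. Matching intracellular genomes at 6 hours measures delivery before viral DNA replication, and US2–US11 is dispensable for growth in fibroblasts. A dose mismatch large enough to mimic the effect is therefore unlikely, and would tend to shift Mx1 and ISG15 too. The region's products are made at immediate-early and early times, so they have time to act before both harvests.

She should see a stronger IFIT3 band with the deletion virus than with BADwt, while Mx1 and ISG15 are each similar between the two viruses at a given time. All three will probably be low in mock cells and induced by infection, although the IFIT3 rise will be blunted with BADwt. The IFIT3 difference is expected at 24 and 48 hours, but the supposition does not fix its size or which time shows it best.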